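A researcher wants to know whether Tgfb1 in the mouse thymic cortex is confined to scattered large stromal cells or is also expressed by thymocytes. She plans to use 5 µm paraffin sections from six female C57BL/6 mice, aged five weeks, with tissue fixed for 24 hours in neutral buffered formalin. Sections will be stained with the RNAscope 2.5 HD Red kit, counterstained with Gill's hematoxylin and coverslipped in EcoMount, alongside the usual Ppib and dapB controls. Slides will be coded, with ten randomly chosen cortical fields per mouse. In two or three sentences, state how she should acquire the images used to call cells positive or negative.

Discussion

The two possibilities differ in whether thymocytes carry a weak signal. A large stromal cell full of red dots will be obvious by almost any method, so the imaging must be chosen to make a negative call on a small lymphocyte believable.

Fixation for 24 hours is within the normal range for this assay, and Ppib will expose poor RNA preservation. The red precipitate is soluble in alcohol, but EcoMount is a compatible mountant, so signal should survive coverslipping. A 5 µm section does contain overlapping cells and thin stromal processes, which calls for high resolution and several focal planes, although some dots at cell borders will remain unassignable.

The counterstain is more troublesome. Cortical thymocytes are tightly packed and consist mostly of dense nucleus, so Gill's hematoxylin turns the cortex into a nearly continuous dark sheet. One or two small red dots against those nuclei could be missed in brightfield, while the same dots in pale stromal cytoplasm would stand out. That bias favours the stromal-only conclusion, and neither coding nor random fields removes it. The more abundant Ppib signal could still look satisfactory.

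The Fast Red product also fluoresces, however, so the same slides can show those dots as bright points on a dark background. Hematoxylin may attenuate the emission and macrophages may autofluoresce, but fluorescence is still very likely to be the safer way to find sparse puncta here, and it requires no restaining.

She should image each coded cortical field by fluorescence in a Texas Red or Cy3 channel, using a high-aperture 60× or similar objective and a short z-stack through the section, with a matching brightfield image to identify cells. She should hold acquisition settings constant, choosing them so that single dots are visible above the dapB background even if strong stromal cells saturate. Positive and negative calls should come from the fluorescent puncta overlaid on the brightfield morphology, with dots on ambiguous cell boundaries left unassigned.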